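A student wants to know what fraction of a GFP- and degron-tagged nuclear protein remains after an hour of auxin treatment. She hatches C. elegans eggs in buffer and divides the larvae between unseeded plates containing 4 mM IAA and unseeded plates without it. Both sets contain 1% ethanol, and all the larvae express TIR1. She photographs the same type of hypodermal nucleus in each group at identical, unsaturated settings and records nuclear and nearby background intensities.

The usual approach compares treated animals directly with solvent controls, and its flaw is that the plates may also differ in food. When E. coli grows on about 4 mM IAA or NAA from ethanol, it can form poorer lawns than on water-dissolved K-NAA, mixing nutrition with depletion. Here, however, the plates are unseeded. Neither group has a lawn to lose, and their ethanol is equal, so the ordinary calculation applies.

Each nuclear reading, F, consists of background, B, plus a signal proportional to the amount of tagged protein, P. Therefore F = B + kP, where k depends on the fluorophore and microscope settings.

Subtracting local background leaves F − B = kP. Identical imaging makes k the same in both groups, so it cancels on division:

Fraction remaining = treated (F − B) / mean control (F − B).

The student should average nuclei within each larva, calculate this ratio and report its mean and spread across larvae. One minus the ratio is the fraction removed by the hour of treatment. Her existing plates and images are sufficient.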